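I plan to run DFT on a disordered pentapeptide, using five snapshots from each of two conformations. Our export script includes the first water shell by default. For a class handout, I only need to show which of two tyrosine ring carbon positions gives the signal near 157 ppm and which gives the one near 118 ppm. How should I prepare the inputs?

Best answer: A few frames, each with a different frozen environment, give scattered values, and scatter hides any difference of comparable size. That can spoil a search for nuclei that distinguish conformations. Labs report mixed outcomes, so anyone doing that search should check their hydrated results against continuum-only DFT and empirical predictors, across all atom types.

Your two signals, though, are nearly 40 ppm apart, because one carbon bears the hydroxyl group and the other doesn't. Rearranging water moves such carbons by a few ppm, which cannot reverse their order in either conformation.

Use the default export, waters included. Calculate GIAO shieldings as usual, convert them with δ = σ(reference) − σ + δ(reference), and assign the position with the higher average shift to the 157 ppm signal.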